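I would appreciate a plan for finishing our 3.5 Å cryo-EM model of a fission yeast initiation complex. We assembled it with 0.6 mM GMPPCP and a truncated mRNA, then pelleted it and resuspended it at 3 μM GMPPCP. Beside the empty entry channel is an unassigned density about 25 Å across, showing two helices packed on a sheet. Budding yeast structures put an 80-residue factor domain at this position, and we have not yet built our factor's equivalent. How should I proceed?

Start with the factor domain. A nucleotide used at high concentration in assembly can linger in a vacant RNA channel despite later dilution, and it deserves the first fit when the unexplained density is isolated and about the size of one nucleotide. Yours is 25 Å across and has helices and a sheet. GMPPCP, at about 0.5 kDa, cannot account for that, whereas 80 residues, at about 9 kDa, can.

Align the two factor sequences to confirm that this particular domain is conserved. Make a homology model or predicted structure of the fission yeast version, and dock it as a rigid body. Check that the helix lengths, the sheet and any visible bulky side chains agree with the map, and that the linker can reach the rest of the factor.

Next, adjust the loops and refine with secondary-structure restraints against one half-map, using the other to detect overfitting. Leave out residues that lack density. If the fold and connectivity agree, assign the domain and describe its contacts as you normally would.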